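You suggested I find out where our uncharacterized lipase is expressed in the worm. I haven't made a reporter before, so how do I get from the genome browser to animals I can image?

Fuse the lipase's promoter to GFP and inject it to make an extrachromosomal array, which takes about a month. In WormBase, take the sequence from just before the ATG back to the neighboring gene, up to about 3 kb. Check for alternative first exons and operon membership, since a downstream operon gene may have no promoter of its own.

Amplify that region from N2 DNA with a proofreading polymerase, insert it by Gibson assembly into a GFP vector with the unc-54 3' UTR, such as pPD95.75, and sequence it. Leave out the coding region, because many lipases are secreted and would carry GFP away from the cells making it.

Inject about 20 young adult gonads with 20 ng/µL reporter and 80 ng/µL of the roller marker pRF4, ideally with an experienced injector helping. Single the rolling F1s and keep three independent lines that give rolling F2s.

Image larvae and adults on 2% agarose pads in 5 mM levamisole. Compare with nontransgenic worms, since gut granules autofluoresce, and include animals fasted for six hours, as several lipases are induced by fasting. This reporter omits any enhancers in the lipase's own introns, so a dark tissue may still express the gene. If you see nothing, or the gene is in an operon, knock SL2::GFP in after the stop codon by CRISPR.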